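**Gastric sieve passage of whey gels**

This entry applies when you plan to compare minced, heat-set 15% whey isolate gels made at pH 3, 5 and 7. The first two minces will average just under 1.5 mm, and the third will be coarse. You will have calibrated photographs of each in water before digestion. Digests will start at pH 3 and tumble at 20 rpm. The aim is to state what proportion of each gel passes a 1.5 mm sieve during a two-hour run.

Size photographs are made by diluting undigested mince until its pieces can be outlined, while sieve results come from the digest as it stands. The photographs correctly anticipate full passage at pH 5 and poor passage for coarse pH 7 mince. They overpredict for the pH 3 gel, which leaves about a fifth of its nitrogen behind at 30 to 90 minutes. It looks sticky, but clumping remains only a possible cause.

1. **Record the image predictions.** You will test them against measured passage.
2. **Determine nitrogen in each fresh mince.** This and the mass loaded give the denominator.
3. **Prepare duplicate digests for each time, including early ones.** The mismatch vanishes by 120 minutes, so a final sample alone misses it.
4. **Run a blank without gel.** Enzyme and fluids contribute nitrogen of their own.
5. **Sieve every digest with the same small water rinse.** Unequal washing would make samples hard to compare.
6. **Weigh the filtrate and its aliquots promptly, then assay nitrogen.** Evaporation causes a slight overestimate.
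7. **Calculate passage and compare it with step 1.** Use 100 × (total filtrate N − blank N) ÷ fresh mince N. This is the decisive check, because mean size cannot distinguish the two fine minces.
8. **If passage is low, try photographing undisturbed digesta in its own fluid.** Size each clump as one object. Whether this predicts better is unknown, so check it against the sieve. Residue that passes after gentle dispersal suggests clumps, although handling can also break brittle pieces.
9. **Measure free amino groups if you need proteolysis.** The pH 3 gel is more hydrolysed early on than the pH 5 gel, despite passing less.
10. **Choose the result to report.** Accept images for the conditions and times where they agree with the sieve. Otherwise give the sieve result and the digestion method, since retention depends on that method.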